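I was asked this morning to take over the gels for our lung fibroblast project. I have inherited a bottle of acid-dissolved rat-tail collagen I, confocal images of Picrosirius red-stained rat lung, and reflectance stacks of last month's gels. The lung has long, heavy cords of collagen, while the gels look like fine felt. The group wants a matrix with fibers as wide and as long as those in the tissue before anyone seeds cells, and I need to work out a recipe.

The usual move would be to gel at 4 °C, but cold enlarges fibers less than strong crowding does, and I need substantial bundles. I will use 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy (FVO). Getting the size right matters most. At equal FVO, 35–300 kDa gives intermediate fibers and 1000 kDa gives short microfibers, possibly because the more viscous solution impedes assembly. Leaving PEG out gives the finest network, which explains our felt.

First I will extract widths and lengths from the lung images by ridge detection, so that I have a target.

Next comes the dose. Final PEG in mg/mL equals FVO × M / (2.52 × R³), with FVO as a fraction, M in g/mol and hydrodynamic radius R in nm. Taking R as 2.5, I get 1 × 8000 / (2.52 × 15.6), or about 200. Because the radius is cubed, I will pilot doses on either side.

I will make the PEG stock in PBS at twice the final strength, about 400 mg/mL. Then I will bring the collagen to pH 7.5 and 2.25 mg/mL and blend equal volumes, leaving about 1.1 mg/mL collagen. The cast gels get one hour at 37 °C and two PBS washes to remove soluble PEG before medium and cells go on. Any cells to be embedded must go in before gelation. My fine-fibered control will contain 400 Da PEG at matched osmotic pressure, since it barely crowds.

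These trends rest on one laboratory's work, so I will image by confocal reflectance and repeat the analysis used for the lung. Field edges will cut off long fibers, and resolution will limit the smallest widths. If I overshoot, I will increase PEG size at unchanged FVO.

Finally, I will book the atomic force microscope. Bundled gels may be around five times stiffer, so I cannot credit cell behavior to architecture alone. Nor will matching fiber size guarantee lung-like density or alignment.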